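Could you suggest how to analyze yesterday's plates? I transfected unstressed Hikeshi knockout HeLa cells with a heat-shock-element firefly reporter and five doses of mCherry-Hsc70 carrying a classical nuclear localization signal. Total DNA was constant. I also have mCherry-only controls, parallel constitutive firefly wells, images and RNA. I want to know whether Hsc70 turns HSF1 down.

A standard dose-response analysis will do. These knockouts can mislead when added Hsc70 is stranded in the cytoplasm, where it misses HSF1 and may boost light by protecting luciferase. Your construct has its own localization signal and enters through importin-α/β, so it does not need Hikeshi.

Divide each reporter value by its constitutive counterpart, express the result relative to mCherry alone, and plot it against dose. Run your usual qPCR for HSPA1A and DNAJB1. If the curve and transcripts decline together, report that Hsc70 represses HSF1.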